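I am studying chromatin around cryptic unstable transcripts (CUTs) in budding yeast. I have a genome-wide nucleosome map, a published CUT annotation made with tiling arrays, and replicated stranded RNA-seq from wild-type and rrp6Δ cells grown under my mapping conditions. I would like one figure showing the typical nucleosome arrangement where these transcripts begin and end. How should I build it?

First establish which annotated entries behave as CUTs in your cells. The class is defined by accumulation when Rrp6 is lost, and an array catalogue may include stable transcripts. These tend to have 3′ nucleosome depletion, so even a minority can put a dip into an otherwise flat average.

1. Scale each RNA-seq library to ten million mapped reads and average the replicates, keeping the strands separate.

2. Calculate (mutant + 1)/(wild type + 1) at every nucleotide. Confirm entries that stay elevated by about twofold or more.

3. If you can, call CUTs afresh from this ratio with a hidden Markov model favouring long runs. Exclude snRNAs, snoRNAs, rRNAs and genotype artefacts. Merge same-strand fragments within 450 bp, or a gap chosen by RT-PCR. Discard calls under 100 nucleotides or in the bottom third of nonzero mutant coverage. Match the rest to the annotation by overlap of at least 25% of either length.

4. Compare coverage and fold change between confirmed and unconfirmed entries. A well-covered entry that does not rise is a doubtful member, whereas a faint one is undecided. Neither is proven stable, since other nucleases may degrade it.

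5. Plot the full, confirmed and unconfirmed sets separately in unscaled 500 bp windows around each end, alongside coding genes and stable noncoding transcripts. Repeat with nearby fold cutoffs.

6. Base your description on the confirmed curve. A feature concentrated in unconfirmed entries should not be credited to CUTs. If it persists in confirmed entries, examine neighbouring genes and nuclease bias.

Finally, compare your boundaries with independently mapped ends. Scattered termination can hide depletion, so describe a flat curve as showing no well-defined 3′ depleted region. Evidence on this chromatin pattern is limited and establishes no mechanism, which makes a second strain worthwhile.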